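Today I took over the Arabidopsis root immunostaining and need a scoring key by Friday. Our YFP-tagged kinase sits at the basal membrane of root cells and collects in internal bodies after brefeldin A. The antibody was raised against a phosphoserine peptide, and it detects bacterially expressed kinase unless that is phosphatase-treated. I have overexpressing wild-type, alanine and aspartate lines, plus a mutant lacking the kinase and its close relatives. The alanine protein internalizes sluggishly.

I cannot require stained basal membranes in untreated wild type. Kinases can leave bacteria already phosphorylated, so that band predicts little about roots. Sluggish alanine internalization suggests that the modified form is departing protein, too transient to see without trapping.

I will blot wild-type, dephosphorylated, alanine and aspartate kinase together. If aspartate is recognized while dephosphorylated and alanine forms are faint, I will try it as my detection positive. Its epitope is permanent, so it could stain basal membranes where wild type stays blank, which would argue against failed penetration.

Then I will stain wild type with and without 10 µM brefeldin A for 30 minutes, treating alanine and multiple-mutant roots identically. I will score intensity and YFP colocalization separately for membrane and interior, setting cutoffs across independent runs.

Once validated, passing will require mimic signal that follows YFP, an internal gain in treated wild type, and no comparable gain in treated negatives. Endogenous relatives might stain in the alanine line, and the drug might induce phosphorylation, so I will interpret both cautiously.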